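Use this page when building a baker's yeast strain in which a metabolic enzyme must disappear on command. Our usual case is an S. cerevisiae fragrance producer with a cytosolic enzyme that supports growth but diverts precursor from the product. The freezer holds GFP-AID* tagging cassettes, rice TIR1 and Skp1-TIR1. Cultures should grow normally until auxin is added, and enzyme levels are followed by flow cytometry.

1. Decide how long you can wait and how much early loss you can accept. Choose Skp1-TIR1 to preserve the enzyme if you can allow about three hours. Choose plain TIR1 for speed, expecting to lose roughly a third beforehand. Do not pick the fusion as an accelerator. Ligase assembly arguments and fission yeast experience suggest that it should be one, but in S. cerevisiae it can weaken degradation.

2. Use a medium-strength promoter, because abundant TIR1 increases destruction without auxin.

3. Schedule samples by location. Follow cytosolic enzymes for several hours, since even plain TIR1 needs about two. Read nuclear targets every few minutes with plain TIR1, as they can clear in about twenty minutes, compared with two hours for the fusion.

4. Tag an end that the enzyme does not need. Consider capping the degron with Cup1, since N-terminal Cup1-AID* can greatly reduce basal loss. Do not substitute caps untested, as Sod1 can ruin the fluorescence.

5. Calculate leak = 1 − F(receptor)/F(no receptor) from background-subtracted readings without auxin. Both strains must carry the identical tagged construct, because tags alter signal themselves.

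6. Add 1 mM NAA in early log phase and track F(t)/F(0). Treat the receptor-free strain too, because NAA can lower fluorescence on its own. Keep the least leaky design that is fast enough.

7. Compare enzyme abundance and product formation in tagged and untagged strains without auxin. A tag can change metabolism even when the receptor is the fusion and growth looks healthy.

8. Try induction before and after the diauxic shift. Early removal of a competing enzyme can help, but stopping growth before the production pathway is on can cost half the titre or more.

The receptor guidance rests on reporters under few conditions. Repeat steps 5 and 6 for every new target, species, fusion design or TIR1 variant.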